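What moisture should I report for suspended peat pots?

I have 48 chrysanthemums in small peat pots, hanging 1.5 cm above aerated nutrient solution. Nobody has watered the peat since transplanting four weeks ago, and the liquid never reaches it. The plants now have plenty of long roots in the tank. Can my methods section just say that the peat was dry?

Best answer: No, because some pots may be nearly saturated. Just three wet roots clinging together can wick enough solution across that gap to keep peat above 70% water by volume. Look underneath without lifting the plants, since lifting can create bundles. Count pots with no roots in solution, separate roots, or continuous wet bundles. Oven-dry samples of each and calculate percent water as 100 × grams lost / pot volume in cubic centimetres. Report the classes separately. The 70% figure rests on limited observations, so use your own measurements.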